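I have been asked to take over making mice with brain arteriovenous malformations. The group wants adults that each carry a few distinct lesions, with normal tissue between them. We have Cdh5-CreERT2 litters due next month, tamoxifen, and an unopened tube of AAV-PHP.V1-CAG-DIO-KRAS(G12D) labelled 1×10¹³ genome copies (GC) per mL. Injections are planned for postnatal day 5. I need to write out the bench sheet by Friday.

My instinct is to trim our reporter-virus dose to 1×10⁹ GC and call that low. But reporter doses are meant to reach as many cells as possible, and I want only a couple of founding events. At approximately one lesion per 1.6×10⁷ GC, my instinct would give me about sixty lesions and early deaths. Working backwards from two lesions puts me near 3×10⁷ GC, thirty times lower.

For a 10 µL injection, I therefore need 3×10⁹ GC/mL. I will dilute the stock 1:100 and then 1:10 in PBS with 0.001% Pluronic F-68, and finally combine three volumes with seven of diluent. Each anaesthetised pup gets this retro-orbitally, plus 100 µg tamoxifen in corn oil under the skin at the same sitting.

I cannot fully trust either the label or a conversion with so little behind it. My first litters will get 1×10⁷, 3×10⁷ or 1×10⁸ GC, and I will track survival and search whole brains. If I see dozens of lesions or lose pups around weaning, I will drop at least tenfold.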